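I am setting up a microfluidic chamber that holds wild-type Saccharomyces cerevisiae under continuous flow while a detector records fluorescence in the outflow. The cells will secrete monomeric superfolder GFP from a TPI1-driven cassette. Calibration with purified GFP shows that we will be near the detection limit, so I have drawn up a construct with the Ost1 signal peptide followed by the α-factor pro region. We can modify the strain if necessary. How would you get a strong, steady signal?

Change the leader before tuning the device. For this GFP, the pro region mostly rescues posttranslational entry into the endoplasmic reticulum (ER), which cotranslational Ost1 makes unnecessary. It also hastens ER exit, but that adds no yield, and the hybrid loses more product through the vacuolar sorting receptor Vps10.

1. Attach mature GFP directly to Ost1, retaining signal peptidase cleavage. Leave out the pro region, Kex2 site and spacer, which also avoids incomplete Kex2 and Ste13 processing.
2. Make single-copy integrants of this design, your hybrid and the complete α-factor leader. The mechanism rests on one reporter and findings elsewhere are mixed, so compare them at your intended expression level. The pro region might help if very high expression overloads the ER.
3. Immunoblot medium and cells from matched amounts of culture. Assess processing by product size or mass spectrometry, since your detector cannot reveal an uncleaved leader.
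4. Image the cells before adding anything. A fluorescent cytosol means failed translocation, while vacuolar signal, confirmed with FM 4-64, means diversion. A visible ER pool alone is no reason to restore the pro region, because such cells can still secrete more.
5. If GFP reaches the vacuole, remove domain 1 of Vps10. This can roughly double or triple secretion even from the direct fusion, while largely sparing hydrolase sorting. Confirm that carboxypeptidase Y remains inside the cells.
6. If that change raises secretion F-fold, estimate the earlier loss as 1 − 1/F of the otherwise secretable product, assuming synthesis is unchanged.
7. Choose again if the host or cargo changes. In Pichia pastoris, little of this GFP reaches the vacuole, and both Ost1 designs beat the complete leader. Other proteins, including mRuby2, may rank differently, so repeat the three-way comparison for yield and processing.

Then load the best strain and adjust the flow rate.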